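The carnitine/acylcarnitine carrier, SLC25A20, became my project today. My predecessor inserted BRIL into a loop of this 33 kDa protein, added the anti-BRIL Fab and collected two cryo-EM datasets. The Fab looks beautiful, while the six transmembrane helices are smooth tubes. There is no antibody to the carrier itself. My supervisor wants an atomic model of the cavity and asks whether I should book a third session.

Maps like this arise when particles align on the Fab while the carrier swings on its fusion junctions. More images probably won't cure that. I need a stiffer attachment, and a relative can supply one: uncoupling protein 1 has a published nanobody that binds mainly its helix 4–5 loop.

First I'll confirm that our matching loop has a similar length, varies among orthologs and tolerates mutation. Then I'll superpose the donor complex on our model and replace about 20 residues, crossing over where the backbones coincide, keeping helical register and adding no linkers. Nearby positions that support the loop or touch the nanobody get the donor's residues too.

For mass, I'll copy the NabFab-contacting framework residues of TC-Nb4 into the nanobody, then add NabFab and the anti-Fab nanobody that stiffens its elbow. All four components must coelute.

This rests on one carrier so far, so I'll compare expression and transport with wild type and judge a pilot by the carrier's helices. The old map can check the overall conformation. I won't interpret the borrowed loop as native.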